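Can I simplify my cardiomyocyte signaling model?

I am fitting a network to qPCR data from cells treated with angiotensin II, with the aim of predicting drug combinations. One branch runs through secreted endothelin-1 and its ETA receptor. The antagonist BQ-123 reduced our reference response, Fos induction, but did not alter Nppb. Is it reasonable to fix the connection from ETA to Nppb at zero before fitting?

A missing connection and a saturated one can both produce your data, yet they predict different drug effects. Fos cannot distinguish them, because Nppb might reach its maximum at much less endothelin-1.

Measure an endothelin-1 dose-response for each gene, down to baseline, and give each its own sensitivity parameter. Next, find a nontoxic BQ-123 concentration that holds Nppb near baseline against a fully inducing endothelin-1 dose covering plausible endogenous levels. Remove the connection only if angiotensin II still induces Nppb undiminished under that verified blockade. Meanwhile, carry both model versions forward.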